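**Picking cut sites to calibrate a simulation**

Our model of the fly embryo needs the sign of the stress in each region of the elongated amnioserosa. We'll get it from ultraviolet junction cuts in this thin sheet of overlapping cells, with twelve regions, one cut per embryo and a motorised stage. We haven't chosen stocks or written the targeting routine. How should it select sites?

**Best answer**

A routine that works from a flat map ignores what is stacked beneath each point. Because ablation destroys a volume, it can then test two structures at once and file the outcome under one.

Here the junction map conceals nuclei, which often stretch past their cell's apical border. Most cuts move inward, but nuclear hits correlate with outward movement, through no established mechanism. Your model could end up fitting patches of tension that aren't there.

Use histone-RFP with cadherin-GFP, and have the routine acquire a stack through the nuclei immediately before firing. Project all nuclei into one mask, enlarge it by the damage radius from pilot cuts, and accept only junction sites outside it. Collect another stack afterwards for blind scoring of hits, and report those cuts apart. Give the model a tensed region only if outward movement persists there with nuclei spared.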